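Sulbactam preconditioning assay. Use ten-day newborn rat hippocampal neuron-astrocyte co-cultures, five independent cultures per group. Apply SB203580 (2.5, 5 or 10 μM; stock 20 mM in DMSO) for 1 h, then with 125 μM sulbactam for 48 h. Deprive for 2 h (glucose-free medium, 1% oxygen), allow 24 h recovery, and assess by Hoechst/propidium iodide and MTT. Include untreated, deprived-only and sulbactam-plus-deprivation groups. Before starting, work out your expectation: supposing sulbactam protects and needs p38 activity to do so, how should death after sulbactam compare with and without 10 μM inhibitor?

Diluting a 20 mM stock to 10 μM gives 0.05% DMSO. Solvent stress could in principle mimic lost protection, but appreciable injury in such cultures generally requires roughly ten times that concentration. DMSO is therefore unlikely to alter the comparison, even over 49 hours, and it is easily matched across wells.

A second possibility is that p38 inhibition itself reduces deprivation injury, concealing the loss of sulbactam's benefit. That would chiefly require inhibition to persist during deprivation and recovery. Here SB203580 accompanies the pretreatment, binds reversibly and is largely removed by the change to glucose-free medium. Its main effect should fall on the period when sulbactam is inducing protection, and 10 μM is ordinarily enough to inhibit cellular p38α and p38β substantially.

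On the stated supposition, death should be higher with sulbactam plus 10 μM inhibitor than with sulbactam alone, approaching the deprived-only level if the block is nearly complete. The propidium iodide-positive fraction should rise and the MTT signal should fall, with smaller reversals likely at 2.5 and 5 μM.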